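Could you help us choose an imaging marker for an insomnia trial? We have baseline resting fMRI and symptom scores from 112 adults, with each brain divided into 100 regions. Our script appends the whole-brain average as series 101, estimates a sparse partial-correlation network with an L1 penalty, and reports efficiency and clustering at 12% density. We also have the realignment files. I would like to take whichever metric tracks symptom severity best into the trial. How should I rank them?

Rebuild the networks before ranking anything, or you may select a marker of restlessness in the scanner. Your estimator, graphical lasso, is sensitive to head motion at about 5–25% density. Appending the global signal looks like a way of conditioning it out, but leaves that sensitivity essentially unchanged. Regressing it out before fitting reduces it.

1. Remove drift, white matter and cerebrospinal fluid signals, and 24 motion terms: the six realignment parameters, their previous values, and the squares of both. Expect motion dependence to survive this, even with censoring.

2. Make the essential change. Drop series 101, fit x = a + b·g + e for each regional series x, where g is the global signal, and give graphical lasso the residuals e. Keep a parallel version without this regression, since it can distort group differences.

3. Tune each person's penalty to reach matched densities from about 2% to 50%. Equal density makes graphs comparable but does not remove motion effects.

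4. At every density, correlate each metric with mean framewise displacement in both versions. Resample people with replacement, using the same draw for both versions, to get an interval for the difference between correlations.

5. Fit metric ~ symptom score + mean displacement + mean connectivity, where mean connectivity is each person's average pairwise correlation across the brain. Adjusting finished metrics works better than adjusting edges, and doing both offers no clear gain.

Rank candidates by their standardized, adjusted symptom associations, favoring those that hold across neighboring densities, and report both versions. If poor sleepers move more, adjustment may also remove real effects, and some remaining motion association may be neural.

Evidence on the appended series is thin and limited to young adults. Check it in your patients by seeing whether series 101 has any edges and whether dropping it changes any regional edges.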